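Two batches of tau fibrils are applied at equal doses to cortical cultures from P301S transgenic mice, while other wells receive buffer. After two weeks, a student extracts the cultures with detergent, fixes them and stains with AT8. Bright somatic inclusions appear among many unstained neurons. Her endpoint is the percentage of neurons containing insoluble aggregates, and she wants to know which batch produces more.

What is the usual approach, and its flaw? Scoring AT8 after extraction can miss widespread early pathology, making affected neighbours look like healthy functional controls.

Does that matter here? No. She is measuring insoluble aggregation itself, so she should keep extracting, count inclusions and compare batches against the buffer wells.

What would a functional study require? She would compare neighbours with unseeded P301S neurons and, because labs disagree, pilot unextracted AT8. Seed-dependent staining would justify scoring early pathology without extraction. Uniformly high staining would mean scoring inclusions only, by MC1, pFTAA or extraction.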